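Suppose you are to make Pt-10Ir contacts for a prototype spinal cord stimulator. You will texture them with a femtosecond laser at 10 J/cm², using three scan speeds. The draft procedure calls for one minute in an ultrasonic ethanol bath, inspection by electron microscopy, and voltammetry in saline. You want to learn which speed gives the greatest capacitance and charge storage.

**1. Why would this procedure give a misleading picture of what the laser produces?**

The bath changes the contacts before you see them. On this alloy at this fluence, even one minute of ethanol sonication snaps off parts of the texture, in lengths up to about 10 µm. Plenty of roughness survives, so the micrographs look convincing. Without an earlier image of the same spot, you can overlook the loss and credit the laser settings with a result that the cleaning helped to create.

**2. How should the contacts be prepared?**

Replace the bath with a CO₂-snow jet, which is a spray of dry-ice particles. Set the nozzle at about 30° to the stage. Texture one segment, spray it once it is finished, and repeat until the contact is complete. Follow that order at all three speeds, then image the contacts and measure them under identical conditions.

Keep the jet off while the laser is firing. Simultaneous spraying raises capacitance and charge storage at this fluence, but it also takes away about a sixth of the delivered energy and makes a smoother texture, changing the conditions you meant to study.

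**3. What does the change gain, and what does it cost?**

Snow clears visible loose nanoparticles, and the surface holds its shape during short-term cycling about as well as a sonicated one. Capacitance is higher than after sonication, and charge storage generally is too. Reduced breakage may explain that advantage, but the link has not been demonstrated.

The jet still removes fragments up to about 4 µm, and charge storage is generally lower than with no cleaning. Contacts destined for implantation also need shedding and long-term tests. For this comparison of scan speeds, clean every contact with snow.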